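A response that is easy to max out can't tell adequate from excellent. That links both things I read today.

Bees trained on a scent mixture may stick out their tongues equally often to each ingredient, despite learning them unequally. Probably a strong scent triggers even a weak memory. Diluting the test scents can expose the differences.

Likewise, a bacterial signalling kinase can be severely weakened by mutation and still run its reporter normally, since a remnant of activity suffices. There the answer is to move upstream and measure the purified enzyme's own phosphorylation rate.

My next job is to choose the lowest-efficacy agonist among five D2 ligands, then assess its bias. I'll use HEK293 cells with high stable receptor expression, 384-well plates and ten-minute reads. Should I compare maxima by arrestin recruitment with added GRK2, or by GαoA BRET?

With receptors to spare, GαoA is my easily triggered response, and a weak ligand is my faint memory or mutant. I could discard the very compound I want as a full agonist. Dilution, as with the bees, would bring affinity into the ranking, so I'll borrow the more direct measurement.

I'll use arrestin, holding GRK2 constant. At GαoA I expect full-height curves, since even an agonist that cAMP assays miss can equal dopamine there. Results elsewhere are mixed, so I'll check whether aripiprazole does so in my cells. For bias I'll fit both pathways to the operational model, subtract dopamine's log(τ/KA) from my ligand's in each, and test whether those normalised coefficients differ.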